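How far can you trust a test in which nothing happens? Bonds that fasten a vesicle to another membrane can look fixed when only thermal jostling acts on them. Open water blisters between the membranes with an osmotic shock, and the much stronger pull moves those bonds aside intact.

Some intestinal T cells in mice are just as deceptive. Routine stimulation draws almost no interferon-γ from them, although they make this messenger if they have first met the signal IL-23. The mechanisms differ, but both quiet results come from omitting the circumstance that lets an effect show.

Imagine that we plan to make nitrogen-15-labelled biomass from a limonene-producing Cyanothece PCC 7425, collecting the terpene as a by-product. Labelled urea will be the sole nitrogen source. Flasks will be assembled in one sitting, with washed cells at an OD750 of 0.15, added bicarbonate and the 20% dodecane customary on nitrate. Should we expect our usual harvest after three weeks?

Here the quiet result is the solvent's lack of effect on nitrate. That medium stands where the resting membrane and unprimed cell stood, and urea is the added circumstance. A forecast that ignores the combination will promise too much biomass and too much limonene.

For reasons nobody has established, dodecane that this strain barely notices on nitrate restrains its growth in dilute urea cultures. Even the limonene harvest suffers, since lost production exceeds the vapour saved.

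Assemble the flasks in two sittings. Inoculate with 1 mM urea, add the overlay about 72 hours later, and feed another 1 mM every four days. This lessens the harm, though limonene will still reach only about half the nitrate yield at most. As with any change of medium, check solvent tolerance first: before spending the label, compare immediate, delayed and no overlay in triplicate on ordinary urea.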